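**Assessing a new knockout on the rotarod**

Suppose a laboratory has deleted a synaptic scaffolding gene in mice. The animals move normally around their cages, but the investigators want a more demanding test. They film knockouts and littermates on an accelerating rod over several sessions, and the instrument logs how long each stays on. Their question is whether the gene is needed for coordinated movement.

Staying on does not always mean walking. A mouse can wrap itself around the rod and ride through full circles, called passive rotations. If controls do this more, knockouts fall earlier even when they step equally well. Treating the first rotation as a fall removes that real difference from the data.

Let every trial run to a fall or the time limit, and record the ending time, the first rotation time and the rotation count. The period up to the first rotation is walking time, which covers the entire trial if the mouse never rotates. Subtract it from the total to obtain remaining time. Compare the times and counts by genotype and sex in a repeated-measures analysis.

Then ask where the groups part. A gap in walking time agrees with a coordination defect. A gap that opens afterward, with fewer rotations, points toward the capacity or drive to hang on. Weigh the animals and measure grip before calling them weak, and describe walking as normal only when its confidence interval rules out an important deficit. Where rotations almost never happen, fall time alone will do.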